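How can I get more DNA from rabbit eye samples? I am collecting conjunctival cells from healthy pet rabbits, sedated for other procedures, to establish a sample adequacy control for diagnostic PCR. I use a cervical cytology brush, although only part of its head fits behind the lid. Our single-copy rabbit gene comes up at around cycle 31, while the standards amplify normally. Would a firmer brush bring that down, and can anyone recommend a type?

The detail that stands out is that only part of the head fits. Bristles that never touch mucosa collect little, however firm they are. Cells must also stay on the device and then come off during extraction.

Try a small flocked swab. In healthy cats, you can expect about five times the host DNA that a cervical brush gives, despite the softer tip. Better fit and release are plausible but unproven explanations, and the advantage may differ in rabbits, so measure it.

Use both devices on each uninfected rabbit with uninflamed eyes, tossing a coin for sides. Keep storage, extraction and elution volume identical, and run your host gene in duplicate with a standard curve. Subtract mean swab Ct from mean brush Ct for each rabbit, check that these differences look normal and apply a paired t-test. The swab's relative yield is (1 + E) raised to the mean difference, where E is efficiency and equals 1 for perfect doubling. Showing that it detects more infections would require infected rabbits.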